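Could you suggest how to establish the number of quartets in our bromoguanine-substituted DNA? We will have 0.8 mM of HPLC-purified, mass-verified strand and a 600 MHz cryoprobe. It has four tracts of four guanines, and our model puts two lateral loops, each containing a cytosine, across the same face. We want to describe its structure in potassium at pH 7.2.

Truncated strands would confuse any count, but your purification and mass check deal with those. I would look instead at the ionisable bases lying against the structure you want to measure. A group that flickers between charged and neutral forms shifts its neighbours' frequencies back and forth, and at certain rates their peaks disappear. Your two cytosines could pair on an outer quartet, and such a pair can wipe out all four of its iminos near neutrality, probably by this route. Four quartets would read as three.

That is known from only one fold, so test yours. Fold once in 20 mM potassium phosphate with 30 mM KCl. Record at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4, never reannealing. Cooling is no substitute, as it may not stop the loop motion. Where intensity is fullest, probably below pH 6, divide one conformer's Hoogsteen imino area by four times its average one-proton area. Carry that count over to pH 7.2 only if the aromatic signals show the same fold and conformer ratios throughout.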